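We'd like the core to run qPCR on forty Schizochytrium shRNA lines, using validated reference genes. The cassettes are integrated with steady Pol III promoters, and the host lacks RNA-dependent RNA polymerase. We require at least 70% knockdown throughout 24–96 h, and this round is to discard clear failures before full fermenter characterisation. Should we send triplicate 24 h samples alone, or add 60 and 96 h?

Normalisation is the usual concern in such a screen, but your reference genes are already validated. I also considered the use of an early reading to judge a prolonged treatment, since effects often wear down with exposure. Knockdown does so in this host, possibly because the amplifying polymerase is missing. Anyone predicting the 96 h value should provisionally take off about 20%, which is what adding that enzyme restores.

However, fading misleads only when early success is taken as proof of late success, and this round certifies no successes. A line clearly below 70% at 24 h has already broken your requirement, whatever happens afterwards. The others may well weaken, but they are going on to full characterisation anyway.

Send the 24 h triplicates alone, with matched parent samples. We'll report the knockdown as measured and list the lines to discard.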